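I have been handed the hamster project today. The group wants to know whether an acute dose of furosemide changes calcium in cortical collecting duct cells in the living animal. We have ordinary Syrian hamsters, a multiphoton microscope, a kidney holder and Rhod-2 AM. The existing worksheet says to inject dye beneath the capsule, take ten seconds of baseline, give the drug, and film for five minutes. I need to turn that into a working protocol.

My first concern is getting dye into the right cells. In mice, the worksheet's route labels proximal tubules and leaves collecting ducts nearly empty. Sulfinpyrazone does not fix that, which suggests poor access, although the cause is unproven. I could film empty cells and conclude that furosemide does nothing. I will use micropuncture, and since the supporting evidence is only qualitative mouse imaging, I will pilot it in our hamsters.

1. I will steady the exteriorised kidney with room for a micromanipulator, then give a filterable green tracer intravenously to find the late-filling distal segments.
2. I will dissolve Rhod-2 AM in DMSO, bring it to 100–200 µM in saline, and fill a sharp pipette with a tip a few micrometres across.
3. I will infuse slowly into a distal lumen or the neighbouring interstitium, as neither is known to be better. A capsular blister means I am too shallow. After several sites, I will withdraw and wait 30 minutes.
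4. I will look for branching ducts with cobblestone cells, continuing flow, and cytoplasm clearly brighter than in uninjected areas. Damaged or punctate cells are out. I also need the signal to last through a whole untreated recording.
5. I will record five minutes on each side of the dose at 1 Hz. Ten seconds could easily miss spontaneous peaks, which can be about threefold, and I would then credit the next one to the drug.
6. I will calculate background-subtracted F/F₀ using the troughs for F₀, and compare changes in mean signal and peak frequency against vehicle, with hamsters as replicates.
7. I will finish with local ATP to test the silent cells.

Furosemide increases tubular flow, which could raise calcium indirectly, so I will plot luminal diameter alongside the traces. I will not rely on the percentage of responders, because patchy loading could determine it.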